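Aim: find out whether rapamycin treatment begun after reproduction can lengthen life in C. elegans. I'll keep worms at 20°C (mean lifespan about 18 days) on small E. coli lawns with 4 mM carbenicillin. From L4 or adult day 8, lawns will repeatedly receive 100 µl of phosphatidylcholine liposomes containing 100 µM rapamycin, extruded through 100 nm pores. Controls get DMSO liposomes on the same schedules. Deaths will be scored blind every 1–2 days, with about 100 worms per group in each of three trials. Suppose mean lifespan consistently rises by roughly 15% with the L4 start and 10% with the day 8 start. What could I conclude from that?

I picture a hermaphrodite reaching adult day 8 at 20°C. She ran out of sperm and finished laying fertilised eggs around day 5 or 6, so provided she hasn't mated, she really is post-reproductive when the drug arrives. With a mean lifespan near 18 days, nearly all her companions are alive too, so I am not treating a rare group of hardy survivors.

Does she still swallow the drug? Her pharynx pumps more slowly than at L4 and she moves less, but she is still feeding on a small lawn coated with particles easily small enough to ingest. Transfers interrupt that only briefly, and repeated dosing renews her supply. Her intake will dwindle with age, but that would tend to shrink the benefit, and could hardly create one. It does mean that the late group differs in dose as well as timing.

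I also wonder whether she is simply experiencing safer or poorer food. Carbenicillin has already arrested the bacteria, and E. coli has no TOR for rapamycin to inhibit, so a bacterial effect large enough to add almost two days seems unlikely. Her control counterpart meets the same lipid, DMSO, wetting and handling at the same ages, which leaves rapamycin as the meaningful difference between their lives.

I would therefore conclude that rapamycin begun after reproduction does lengthen life under these conditions, by roughly 1.8 days, compared with 2.7 days from L4. Exposure during development or reproduction is not required for a benefit, and reduced fertility cannot reasonably explain the late effect. I wouldn't infer that two thirds of the benefit normally arises late in life, because uptake and duration differ, and the gap of about one day between schedules needs its own direct comparison. Showing that the worms stay healthy longer, or that the effect runs through TOR, would take additional measurements.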